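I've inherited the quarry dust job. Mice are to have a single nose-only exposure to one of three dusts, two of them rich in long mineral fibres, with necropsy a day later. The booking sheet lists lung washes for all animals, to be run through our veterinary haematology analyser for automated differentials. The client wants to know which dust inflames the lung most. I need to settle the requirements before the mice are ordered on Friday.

I should order additional mice for each group and fix their lungs unwashed at the same necropsy. The analyser sees only what rinses out. If the fibrous dusts congest the lung and hold cells there, the worst sample could print the lowest number.

So I'll need 10% formalin instillation, lobes embedded flat, and 4 μm haematoxylin and eosin sections from all of them, since lesions come in patches. I'll set the scale first and score infiltrates, early granulomas and interstitial thickening blind. I also want air, short-fibre and long-fibre controls, fibre numbers as well as mass, and recovered wash volumes.

If slides and counts agree, the client gets that order. A dust with bad lesions and an unremarkable count goes down as unresolved, with both results shown. I'll call one mild only if both are low. If my long control shows only on slides, I won't trust the analyser's order.

Trapping is just a plausible explanation, and the evidence is slight, so I can't calculate a correction. I have to look.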